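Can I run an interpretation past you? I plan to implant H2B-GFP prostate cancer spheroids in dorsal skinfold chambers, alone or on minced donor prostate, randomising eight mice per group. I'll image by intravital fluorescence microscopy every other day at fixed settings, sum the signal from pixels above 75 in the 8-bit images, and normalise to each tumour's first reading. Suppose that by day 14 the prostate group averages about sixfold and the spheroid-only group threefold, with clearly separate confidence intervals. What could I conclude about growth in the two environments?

Let's follow a cell into the chamber. It leaves culture, endures a brief transfer and then lives by diffusion until vessels arrive. On minced prostate it also meets stroma, matrix and vessel fragments that may reconnect. Throughout, it carries stable H2B-GFP in its chromatin and makes more as it divides, so the signal broadly follows the number of labelled nuclei.

Could that cell look brighter on prostate without having more descendants? New GFP needs oxygen to mature, so better perfusion might help. But maturation needs little oxygen, existing GFP stays fluorescent, and we mostly see the outer, better-supplied cells. To explain the result, relative brightness per cell would have to diverge about twofold after the first reading. That is unlikely for this reporter, and normalisation removes any constant difference between the beds.

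Next, our cell gets buried under its neighbours. Its light is scattered, it may fall below 75, or it may share a pixel already saturated at 255. These effects make summed signal an imperfect measure of cell number, but they generally undercount the thicker, brighter tumour and so narrow the gap. To manufacture the difference, the prostate tumours would have to spread much more thinly, or the controls grow mainly in depth. Under the same coverslip, a modest contribution is plausible, but the whole twofold gap is a lot to ask. We can check the existing images for saturation, outline area and agreement at nearby thresholds.

We can reasonably conclude that the tumours grow more on minced prostate than alone, with about twice the relative increase in fluorescent tumour burden by day 14. We should report sixfold and threefold as changes in signal, since they are not exact cell counts or volumes. The comparison doesn't tell us whether division, survival or earlier perfusion is responsible, and calling the benefit prostate-specific would require another minced tissue for comparison.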